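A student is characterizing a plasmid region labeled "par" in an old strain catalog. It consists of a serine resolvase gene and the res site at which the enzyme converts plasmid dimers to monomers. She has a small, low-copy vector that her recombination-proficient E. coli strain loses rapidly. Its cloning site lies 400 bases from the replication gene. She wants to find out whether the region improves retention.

**1. The obvious first move is to clone the region directly and compare it with empty vector. When can that mislead?**

It can mislead with type IA partition cassettes, whose ParB spreads from parS and may silence neighboring replication or marker genes. Those call for flanking lac operators plus lacIq on the backbone, so that bound LacI can confine ParB. Operators alone are insufficient.

**2. Does this region need that precaution?**

No. Despite its label, it encodes a resolvase that acts at res, and it has no spreading ParB. Being close to the replication gene therefore creates no risk of that kind of silencing. Direct cloning is appropriate.

**3. How should she proceed?**

She should insert the gene with its promoter and res site, then grow three independent cultures each of the construct and empty vector without selection. At 0, 20 and 40 generations, she should plate nonselectively, replica plate, and divide resistant colonies by total colonies. Consistently higher retention indicates stabilization, while similar curves mean no detectable benefit in this vector and host.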